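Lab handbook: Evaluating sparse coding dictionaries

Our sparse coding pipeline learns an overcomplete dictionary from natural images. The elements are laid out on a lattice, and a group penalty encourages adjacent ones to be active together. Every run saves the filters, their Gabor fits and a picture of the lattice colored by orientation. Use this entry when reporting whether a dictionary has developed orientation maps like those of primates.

1. Check whether fitted centers progress smoothly across the entire lattice. Only then can it represent cortex, and the penalty does not ensure this.
2. Otherwise, map well-fitted elements at their image centers, colored by orientation, because separate lattice domains may overlap there. Avoid smoothing, which can manufacture patches.
3. Test each orientation class for spatial clustering against random points and against orientations shuffled among the centers, since uneven placement can mimic domains.
4. Report domains only if they survive in image coordinates, because lattice pinwheels can coexist with salt-and-pepper in visual space.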